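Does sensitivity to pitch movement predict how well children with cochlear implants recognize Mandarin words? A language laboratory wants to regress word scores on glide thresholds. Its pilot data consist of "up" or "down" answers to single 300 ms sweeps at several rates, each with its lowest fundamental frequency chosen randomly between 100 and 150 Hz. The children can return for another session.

A sweep with base B, rate r in octaves/s and duration T spans B to B × 2^(rT). Its mean height in octaves is therefore H = log₂B + rT/2.

Model listeners as answering "up" when direction evidence + w(H − H₀) + noise exceeds zero, where w weights height and H₀ is a middling pitch. Randomizing B leaves that term intact, and increasing r enlarges it, pushing even falls toward "up". The regression would thus mix sensitivity with bias.

Comparing sweeps of equal H cancels the term. So retest with a reference followed by its copy and reversal, randomly ordered, ask which differed, and regress on those thresholds.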